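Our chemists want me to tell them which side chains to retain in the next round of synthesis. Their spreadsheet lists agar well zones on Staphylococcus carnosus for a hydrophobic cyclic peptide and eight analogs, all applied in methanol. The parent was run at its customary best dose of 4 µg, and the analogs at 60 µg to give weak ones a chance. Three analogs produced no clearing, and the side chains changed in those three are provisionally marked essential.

Those labels depend on inactivity that nobody has established. With hydrophobic peptides, raising the dose tenfold past the optimum can erase a zone instead of saturating it. Little is known about how often, but we could be discarding good analogs.

I will first compare everything near 4 µg, then cover 0.04 to 100 µg at constant solvent volume, including 60 µg from the same stocks. Halving and doubling from active doses will define each compound's lower and upper limits. I will base my synthesis advice on those ranges, calling an analog inactive here only if it stays blank throughout.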